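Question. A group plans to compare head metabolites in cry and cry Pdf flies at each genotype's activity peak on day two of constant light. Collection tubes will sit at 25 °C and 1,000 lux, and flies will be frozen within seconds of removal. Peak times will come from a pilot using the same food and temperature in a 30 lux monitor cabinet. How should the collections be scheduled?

Model answer. Metabolite changes during handling are the obvious concern, but immediate freezing limits them. The weaker link is the transfer of a timetable from one environment to another. It works only if every group is unaffected by the change, and a reference strain that transfers well cannot vouch for a mutant.

Here the environments differ in brightness. The cry peak should transfer to within about an hour. However, cry Pdf flies peak roughly seven hours after controls in dim light and about as long before them in bright light, although exact times vary and the cause is unknown. Following the pilot could put the mutant collection half a cycle from its peak, so that differences in activity would be misread as metabolic effects of PDF loss.

No fixed "PDF delay" should enter the schedule, because the direction depends on intensity. Expand the pilot to about 30 flies per genotype at 30, 300 and 1,000 lux, measured at the tubes, using the collection lamps and identical entrainment. Fit peaks on day two, before the mutant rhythm weakens, and repeat, since runs can disagree by two or three hours. Schedule each genotype from its circular mean at the intensity actually used for collection, and monitor siblings alongside the collection tubes to confirm the timing.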